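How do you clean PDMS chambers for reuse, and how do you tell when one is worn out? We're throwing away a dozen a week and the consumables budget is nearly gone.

Rinse the chambers straight after use, before anything dries on. Cover the membrane with trypsin for 10 to 15 minutes at 37°C, then soak in warm 1% Tergazyme or a similar lab detergent for 30 minutes, rubbing gently with a gloved fingertip. Rinse at least five times in deionised water and soak overnight, since leftover detergent kills cells. Rinse in 70% ethanol, dry, and autoclave at 121°C for 20 minutes with nothing touching the membrane. If yours aren't autoclavable, use 30 minutes in 70% ethanol and dry fully in the hood.

Recoat every time. If the coating beads up or attachment drops, 30 to 60 seconds of plasma treatment just beforehand usually helps.

Retire a chamber when it leaks, sags, stays cloudy, has nicks or elongated pin holes, or gives patchy attachment despite fresh coating. To catch fatigue, put ink dots underneath and measure their spacing at rest and stretched. I'd discard it if the strain differs from a new chamber's by more than a tenth.

Don't reuse chambers exposed to fixative or hydrophobic drugs, which PDMS can absorb and release later. Log each chamber's uses and spread old and new evenly across conditions. Start with a limit of three runs, extending it if they pass those checks. That alone could take you from twelve a week to four.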